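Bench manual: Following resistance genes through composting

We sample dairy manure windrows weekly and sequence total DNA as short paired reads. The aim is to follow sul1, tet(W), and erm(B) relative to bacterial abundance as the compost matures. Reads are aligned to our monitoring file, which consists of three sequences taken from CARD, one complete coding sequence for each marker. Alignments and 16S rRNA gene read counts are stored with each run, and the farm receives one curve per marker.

Ordinary best-hit counting is suitable here. It splits genes when a database lists pieces of one allele under different names. CARD v3.1.4, for instance, holds shortened copies of OXA-4 as OXA-33 and OXA-140, and hits to those must be traced to the complete allele and confirmed by assembly. Our file holds three unrelated, complete genes, so no entry contains another and nothing needs merging.

1. Apply the same stringent identity and alignment length cutoffs every week, so that weak matches are excluded and dates remain comparable.
2. Assign each passing read to its best hit and count it once. The markers are too different to compete for reads.
3. Inspect coverage along each gene, because a pileup in one short region may come from a different sequence.
4. Calculate (marker reads / marker length) / (16S reads / 16S length). This adjusts for gene length and the amount of bacterial DNA sequenced.
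5. Plot the values by week under the three gene names. Leave off allele designations, since one reference per marker supports only gene-level reporting.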